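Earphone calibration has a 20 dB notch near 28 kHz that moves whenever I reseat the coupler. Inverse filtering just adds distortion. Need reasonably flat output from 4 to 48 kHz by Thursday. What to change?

Change the coupler geometry, because a notch that moves on reseating is almost certainly a standing wave. At 28 kHz a quarter wavelength is only about 3 mm.

First move only the probe microphone by a millimetre. If the notch shifts, you're measuring at a null, so put the tip within 1 mm of the eardrum position. Otherwise, shorten the sound tube, minimise the cavity and add a little loose foam for damping. Fix the insertion depth with a collar and check over five reseatings.

Then equalise the smoothed average, limiting boost to about 6 dB, since filling the notch takes ten times the voltage. If it persists on Wednesday, use a free-field ultrasonic speaker about 10 cm away, calibrated at the ear, or omit that band if you need closed-field stimulation.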